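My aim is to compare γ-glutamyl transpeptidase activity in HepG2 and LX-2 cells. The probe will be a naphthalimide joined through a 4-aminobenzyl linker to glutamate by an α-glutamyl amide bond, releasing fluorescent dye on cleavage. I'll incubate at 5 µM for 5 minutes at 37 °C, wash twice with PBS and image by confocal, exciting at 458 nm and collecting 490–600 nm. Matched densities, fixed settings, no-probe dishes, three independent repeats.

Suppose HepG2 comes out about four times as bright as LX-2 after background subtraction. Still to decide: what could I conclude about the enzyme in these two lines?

If your repeats agreed, your blanks were dark and the conclusion still proved wrong, the step to suspect would be the cleavage itself. No-probe dishes measure autofluorescence, and fixed settings make brightness comparable, but neither tells you which enzyme released the dye.

Here that gap matters because of the bond you describe. GGT recognises an amide made through glutamate's side-chain γ-carboxyl, with the α-amino and α-carboxyl groups left free for binding. An α-glutamyl amide uses the other carboxyl and resembles an ordinary peptide with an N-terminal glutamate. GGT should cleave it negligibly, whereas it is the kind of substrate used by aminopeptidase A and potentially other aminopeptidases. The aminobenzyl linker releases dye whichever enzyme exposes its amine. For a well-made γ-linked probe, stray cleavage would probably be a minor contribution over five minutes, but with this probe it is likely to account for essentially all the enzymatic signal. Because HepG2 cells are known to express GGT, the result would look convincing even so.

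Differences in dye uptake or retention could also contribute to the ratio, although correcting for them would not make this a GGT measurement.

As described, you could conclude that HepG2 accumulates about four times as much fluorescence from this probe, probably reflecting aminopeptidase activity, but nothing about relative GGT activity. First check the structure and synthesis records in case α is simply a typo. If it is correct, switch to the γ-linked isomer, confirm cleavage by purified GGT, and show that a GGT inhibitor such as GGsTop suppresses the signal in both lines. I would expect that inhibitor to leave your present signal largely intact. A γ-glutamyl-p-nitroanilide assay with glycylglycine, normalised to protein, would give you an independent comparison.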